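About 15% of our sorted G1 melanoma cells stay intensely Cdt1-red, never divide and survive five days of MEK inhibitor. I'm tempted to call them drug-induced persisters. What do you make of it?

I'd hold off, because they may well have been quiescent or senescent before treatment. Cdt1 reporters accumulate during arrest, so a G1 sort can enrich for such cells, and MEK inhibition itself causes G1 arrest. You need evidence for both "induced" and "persister".

- Split one sort between vehicle and inhibitor, keeping both subconfluent. Similar absolute numbers of never-dividing red cells suggest a pre-existing population. Percentages mislead because dividing cells overgrow the control.
- Film for 24 to 48 hours before dosing. Survivors that were cycling beforehand support induction, while those already parked in red support selection.
- Wash out on day five and follow for two to three weeks. Persisters should regrow and show roughly parental sensitivity on rechallenge. A lasting shift suggests resistance, while enlarged, beta-galactosidase-positive cells that never resume suggest senescence.
- Stain for phospho-ERK to check that the pathway is suppressed in the survivors, and refresh the drug every two to three days.

I'd start with the vehicle comparison and washout, sorting dim and bright red cells separately to see whether your gate sets that 15%. If they predate treatment but regrow, they could still be pre-existing persisters, which is interesting in itself. For now, "nondividing, Cdt1-high cells that survive MEK inhibition" is what your data support.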